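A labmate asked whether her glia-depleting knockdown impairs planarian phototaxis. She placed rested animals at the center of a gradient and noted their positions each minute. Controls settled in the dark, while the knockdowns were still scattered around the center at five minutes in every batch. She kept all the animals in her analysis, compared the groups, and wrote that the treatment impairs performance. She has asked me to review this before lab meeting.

Present the comparison as it stands, using the rested animals. It answers the question she asked.

Resting conditions become misleading when glia-depleted worms perform about as well as controls. In that case, a weakness may emerge only after roughly 20 minutes of shaking under a lamp, and it takes measurements before and after to see it. Her knockdowns already fail to reach the dark without any such treatment. The deficit is in plain view, and animals performing at chance have little room to get worse, so further stimulation would contribute little.

The ordinary analysis applies. She should show mean position over time and test each group against the center with one-sample t-tests, leaving out time zero and applying Bonferroni correction. The claim itself should rest on the direct comparison between groups, with batches and repeated readings taken into account. She was right to retain the worms that never arrived.

Speed and heading would help show whether the trouble lies in locomotion or orientation. Her wording is suitably careful, since the knockdown could impair performance through tissues other than glia.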